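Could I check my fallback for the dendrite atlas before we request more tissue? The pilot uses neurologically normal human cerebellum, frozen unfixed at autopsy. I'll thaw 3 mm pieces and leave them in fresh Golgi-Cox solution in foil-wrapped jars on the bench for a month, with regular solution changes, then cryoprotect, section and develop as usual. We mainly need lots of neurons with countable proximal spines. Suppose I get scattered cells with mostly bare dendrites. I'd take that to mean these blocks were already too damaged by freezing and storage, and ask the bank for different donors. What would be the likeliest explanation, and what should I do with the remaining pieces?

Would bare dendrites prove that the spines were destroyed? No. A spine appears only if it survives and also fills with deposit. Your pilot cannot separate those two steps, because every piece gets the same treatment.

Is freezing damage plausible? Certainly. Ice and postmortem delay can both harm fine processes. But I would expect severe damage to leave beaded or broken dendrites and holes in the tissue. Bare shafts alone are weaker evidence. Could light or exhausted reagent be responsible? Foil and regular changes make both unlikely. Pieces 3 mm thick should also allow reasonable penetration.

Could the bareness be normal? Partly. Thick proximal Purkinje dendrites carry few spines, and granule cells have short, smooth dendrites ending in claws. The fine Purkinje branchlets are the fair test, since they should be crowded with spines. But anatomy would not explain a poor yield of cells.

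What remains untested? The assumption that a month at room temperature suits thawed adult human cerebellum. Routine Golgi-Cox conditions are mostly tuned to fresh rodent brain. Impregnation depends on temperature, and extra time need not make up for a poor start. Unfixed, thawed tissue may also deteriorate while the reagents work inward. Which way should the temperature go, then? This is a race between staining and decay. Freezing ruptures membranes and can release digestive enzymes, and nothing has fixed these pieces. Cooling usually slows enzymes much more than it slows diffusion. So cold should give the stain a better chance of reaching intact cells, while warming risks losing more of them.

Would new donors reveal the problem? No. Their tissue would thaw into the same warm bath and could look equally bare, seeming to confirm storage damage. Foil and fresh solution do nothing to test it either. I think self-digestion during the bench incubation is the leading suspect, and the blocks may well be usable.

What should you do with the remaining pieces? The recipe and the size of the gain are experimental findings, resting on limited evidence. Thaw them minimally and put them straight into chilled Golgi-Cox solution. Hold them in ice water in darkness for 30 days, with chilled changes after the first day and then weekly. A 4°C refrigerator is the second choice. Expect severalfold more neurons and many more spines, with somewhat shorter visible dendrites. That trade suits your need for proximal spines.

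Keep one piece from the same block on the bench for comparison. Ask for different donors only if the cold pieces are bare too.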